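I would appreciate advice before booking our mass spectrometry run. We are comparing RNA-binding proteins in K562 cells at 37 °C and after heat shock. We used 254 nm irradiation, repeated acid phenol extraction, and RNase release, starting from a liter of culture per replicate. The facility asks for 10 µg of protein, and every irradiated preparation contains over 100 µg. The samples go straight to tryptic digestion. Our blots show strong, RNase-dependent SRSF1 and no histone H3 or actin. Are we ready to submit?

Yes, submit these samples. Low protein recovery after UV becomes a problem when cells are scarce or another purification, such as streptavidin capture, follows the extraction. Discovery work then benefits from a 10-minute fixation in 0.1% formaldehyde, which brings through substantially more protein.

Your preparations hold more than ten times what the facility needs, and no further enrichment follows. Material is not limiting, so there is no reason to remake them. Keeping UV also makes your hits easier to interpret as direct binders, since formaldehyde can bring along their protein partners.

Send the requested amount from each replicate, process both temperatures together, and randomize the injection order. Include unirradiated controls and total lysates, so that you can distinguish altered binding from altered abundance.

During analysis, exclude glycoproteins, since they can collect at the interphase independently of RNA. Use reference binders and non-binders to pick the cutoff giving the largest true-positive rate minus false-positive rate. Keep the unirradiated-control filter lenient, as some proteins with RNA recognition motifs are recovered without crosslinking. Then compare the temperatures as usual.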